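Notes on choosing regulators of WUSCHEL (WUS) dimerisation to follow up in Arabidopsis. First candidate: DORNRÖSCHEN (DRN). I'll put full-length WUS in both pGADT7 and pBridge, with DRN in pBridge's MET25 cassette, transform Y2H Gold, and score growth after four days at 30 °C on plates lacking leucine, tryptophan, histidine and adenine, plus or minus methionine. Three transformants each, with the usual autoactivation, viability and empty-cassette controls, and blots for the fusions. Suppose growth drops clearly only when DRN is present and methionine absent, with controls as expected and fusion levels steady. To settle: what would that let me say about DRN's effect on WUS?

That result would let me say that DRN interferes with WUS self-association in yeast, as read by the three-hybrid assay. It would be good grounds for taking DRN forward as a candidate negative regulator of WUS dimerisation.

Growth without histidine and adenine depends on the two WUS fusions coming together to reconstitute GAL4. Removing methionine derepresses the MET25 promoter, so the drop appears just where DRN should be most abundant. Some expression may persist with methionine present, but that would narrow the difference and could not create it.

The main alternative is that the yeast simply grow badly without methionine, or when making DRN. The empty-cassette strain covers the medium, and normal growth on the viability plates with DRN induced covers toxicity. Steady fusion levels rule out loss of either WUS partner, and the autoactivation controls show that the original growth needed both. Agreement among three transformants makes a clonal oddity unlikely.

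The claim is qualitative, because colony growth at four days is not proportional to the amount of dimer. It also leaves the mechanism open, since DRN could occupy the dimerisation surface or bind elsewhere and hold WUS in an unproductive complex.

DRN therefore goes on the follow-up list. The next step is to test whether it lowers WUS–WUS association in plant cells, using FRET-FLIM or co-immunoprecipitation with and without DRN.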